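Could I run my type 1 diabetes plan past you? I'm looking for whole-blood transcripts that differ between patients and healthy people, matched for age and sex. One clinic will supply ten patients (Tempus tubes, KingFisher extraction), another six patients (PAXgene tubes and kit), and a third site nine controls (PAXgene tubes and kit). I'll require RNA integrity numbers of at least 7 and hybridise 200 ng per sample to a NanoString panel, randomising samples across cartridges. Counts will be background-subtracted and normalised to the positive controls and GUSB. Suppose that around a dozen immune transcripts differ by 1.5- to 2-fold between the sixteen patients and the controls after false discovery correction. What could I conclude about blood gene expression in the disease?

My first thought is about the tubes, since ten of your sixteen patients are in Tempus and none of the controls are. Could that produce differences this large? The two systems use different stabilisation and extraction chemistry, and recovery of individual transcripts can differ by twofold or more. Even diluted by the six PAXgene patients, that could reach your range.

Would anything downstream remove it? Good integrity numbers don't guarantee equal recovery, and cartridge randomisation and positive controls only address the assay. GUSB corrects overall input, but not transcript-specific bias, and false discovery correction will pass a consistent technical difference.

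You do have a useful comparison in the six PAXgene patients against the nine controls, although it is small and still crosses sites. I'd make that primary, and compare the two patient groups to see which hits follow the tube. Better still, collect patients and controls at each clinic with one system.

From the pooled result alone, you couldn't attribute those dozen transcripts to diabetes. Those that keep a similar effect within PAXgene would be candidates worth validating.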